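A clear halo spreads around a Pseudomonas colony on milk agar, and we score it as doing its share of protein digestion. But the halo mainly reports one enzyme, and growth on milk protein takes a second. Some mutants make perfect halos while depending on their neighbors for that other enzyme.

Whenever a test covers only part of a job, some of those who pass will be unable to finish it. Now let's take that into the mouse room.

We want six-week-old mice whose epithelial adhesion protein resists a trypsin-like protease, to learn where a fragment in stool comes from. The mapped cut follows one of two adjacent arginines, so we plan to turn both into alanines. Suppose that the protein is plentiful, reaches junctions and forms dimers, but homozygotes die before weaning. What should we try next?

Those three reassuring observations are our halo. Holding the gut lining together is the full job, and none of them measures it. If you trust them, you will declare the protein sound, decide that no resistant mouse can reach six weeks, and abandon a workable project.

With the bacteria we know what is missing and can screen for the mutants on another plate. Here we don't. The alanines might damage the structure, or block some necessary cutting too completely, so the animal has to be our assay.

Try a smaller edit. Replace just the P1 arginine, immediately before the cut, with glutamine. For this protein, that sacrifices little resistance, and you can expect survival of two to three months. Confirm reduced cleavage in tissue. Then compare survival, histology and gut permeability with wild type, the protease knockout and the substrate knockout. Begin collecting stool only if your line is clearly unlike the substrate knockout.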